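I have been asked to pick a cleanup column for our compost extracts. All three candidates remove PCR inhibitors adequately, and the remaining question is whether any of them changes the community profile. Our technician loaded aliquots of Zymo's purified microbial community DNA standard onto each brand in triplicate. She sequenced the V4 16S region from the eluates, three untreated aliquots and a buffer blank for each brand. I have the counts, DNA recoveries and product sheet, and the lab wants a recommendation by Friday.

My instinct is to take the column that best preserves the standard. Is one standard enough to support that?

It would not be if I were comparing extractions from intact cells. A cell product can depart from its label for reasons of its own, as when ATCC's 20-strain cell mix gives a severalfold Bacillus excess across otherwise sound kits. I would then want cells from two suppliers, and I would leave out of the ranking a product that all kits badly skewed alike while recovering the other.

But what went onto these columns was already purified DNA. Nothing had to be lysed, so there is no cell preparation to misbehave. The ordinary comparison will do, and I can finish it with the data I have.

First, I will run every library through the same pipeline, collapse the counts to genus and check the blanks for DNA introduced by the columns.

Second, I will take the expected values from the sheet's 16S composition, which accounts for genome size and gene copy number. If Salmonella seems absent, I will look among reads assigned only to its family.

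Third, I will calculate observed-to-expected ratios for the untreated aliquots. Roughly 1.5-fold either way would be unremarkable. Much larger errors would send me back to the PCR and classification settings.

Fourth, I will calculate the same ratios for the eluates, along with Bray-Curtis dissimilarity, which is half the summed absolute differences between two sets of proportions. I will compare each eluate with both the sheet and the untreated mean, since the latter isolates what the column did.

Finally, I will recommend the brand that shifts the profile least and has a clean blank. If all three fall within the variation among untreated replicates, I will choose on DNA recovery and cost.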